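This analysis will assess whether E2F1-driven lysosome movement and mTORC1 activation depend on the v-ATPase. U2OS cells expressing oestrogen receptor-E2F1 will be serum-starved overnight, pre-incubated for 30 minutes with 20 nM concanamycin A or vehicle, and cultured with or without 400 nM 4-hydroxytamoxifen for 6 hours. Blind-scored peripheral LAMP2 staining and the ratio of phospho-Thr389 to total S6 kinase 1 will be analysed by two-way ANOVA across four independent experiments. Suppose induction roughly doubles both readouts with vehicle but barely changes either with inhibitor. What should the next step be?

Consider what your cells experience. After a night without serum, they have low mTORC1 activity but still have amino acids. Concanamycin binds the pump, and their lysosomes lose acidity over tens of minutes. Tamoxifen then releases E2F1, and transcription proceeds for six hours while the pump stays inhibited and undigested cargo accumulates.

Could the drug be hitting something else? At 20 nM, concanamycin is highly selective for the v-ATPase, and effects on other ATPase families generally need micromolar concentrations. An unrelated target would have to abolish both responses at this low dose, which is unlikely. Disturbed lysosomal pH and amino acid signalling are consequences of inhibiting the intended target.

Could the cells simply be unable to respond by harvest? Six and a half hours is usually tolerated, with substantial toxicity more likely after longer exposure. Your inhibitor-only arm will show whether either baseline has collapsed, and an E2F1 target such as cyclin E can confirm that induction still works. However, mTORC1 normally uses the v-ATPase for amino acid sensing, so needing the pump does not establish that E2F1 stimulates it.

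With the interaction supported in your ANOVA, I would read this as evidence that both responses require v-ATPase activity. Next, confirm it genetically by depleting a subunit such as ATP6V0C with two independent siRNAs and repeating both readouts, expecting both responses to be blunted. Then measure lysosomal pH or V1–V0 assembly after induction to learn whether E2F1 activates the pump or relies on its basal activity.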